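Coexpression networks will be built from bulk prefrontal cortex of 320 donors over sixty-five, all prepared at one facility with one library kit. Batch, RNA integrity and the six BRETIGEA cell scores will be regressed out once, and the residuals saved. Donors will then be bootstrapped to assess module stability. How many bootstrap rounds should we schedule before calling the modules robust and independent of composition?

Comments: Mixed platforms often create spurious modules, but a single facility and kit remove that concern.

More important is that derived scores are frozen upstream of the resampling. Any set of indicators can be collapsed into a score, including a set with little shared variation, in which case the result hinges on the indicators selected. Resampling subjects afterwards never revisits that selection.

Here the bootstrap varies donors while holding marker lists constant. In aged cortex, the oligodendrocyte progenitor (OPC) list has an unexplained lack of coherence, with correlations around 0.1 against 0.4–0.8 for the other lists, and its estimates vary with marker choice. The effect on networks is unknown. However, a module could survive every round and be declared independent of OPC abundance without that abundance ever having been removed. The number of rounds can be settled only after the covariates are:

1. For all six types, calculate the median Pearson correlation between pairs of the top 100 markers. Read about 0.1 as a warning and about 0.4 or more as workable.
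2. Generate 100 composition estimates, each using 50 random markers from a type's top 500, or 25 from the top 250 for OPCs. Correlate them with one another.
3. Reject types that show both weak correlations and shifting estimates. Expect to regress out only neurons, astrocytes, microglia, oligodendrocytes and endothelial cells.
4. Bootstrap those residuals until the module stability figures level off, and describe the modules as adjusted for the retained types only.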